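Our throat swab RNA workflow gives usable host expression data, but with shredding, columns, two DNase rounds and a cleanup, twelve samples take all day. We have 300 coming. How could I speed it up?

I'd move to a magnetic bead RNA kit in 96-well plates, with one on-bead DNase treatment. That replaces the shredding, columns, second digest and cleanup. MagMAX mirVana and Quick-RNA MagBead are both reasonable choices. With a multichannel pipette and plate magnet, expect about three to four hours per plate, so 300 samples becomes four runs. A borrowed KingFisher would cut the hands-on time further.

If you can, collect swabs straight into about 1 mL of a compatible lysis or stabilisation buffer and store at −80 °C. Vortex well, digest with proteinase K as the kit directs, and spin out debris. This usually deals with the mucus, which otherwise clumps beads. Extract 200 to 400 µL, keep the rest as a backup, and elute in about 50 µL. Avoid overdrying the beads.

First, split lysates from 8 to 12 spare swabs, including some mucky ones, between the old and new methods. Compare a reference gene, your weakest target and no-RT controls. I'd switch if normalised expression agrees, the weak target remains comfortably detectable, and no-RT signals are absent or at least five cycles later, preferably ten.

The main risk is residual DNA, especially if that was why you added the second digest. For qPCR, intron-spanning assays and an RT kit with a brief genomic DNA removal step will usually cover human DNA. For sequencing, keep a second digest if the pilot needs it, followed by a bead cleanup in the plate.

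Include a no-RT 16S PCR too, since bacteria that survive lysis can carry DNA through and inflate absorbance readings. If it's well above your blanks, try vortexing for 5 minutes in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads, spinning, and running the supernatant through RNeasy Plus. Breaking the bacteria lets its gDNA eliminator column catch their DNA, which could replace shredding, both digests and cleanup. This is a sputum method, so pilot it on swabs.

If magnetic beads give poor yields, try a 96-well silica plate with on-column DNase, provided you have a suitable centrifuge or vacuum manifold. If you can't buy equipment, keep your columns, replace shredding with proteinase K, digest once on the column and run batches of 24.

Whichever you choose, use it for all 300, spread study groups across batches, and include a blank and an aliquot of pooled lysate in each to reveal contamination or drift.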